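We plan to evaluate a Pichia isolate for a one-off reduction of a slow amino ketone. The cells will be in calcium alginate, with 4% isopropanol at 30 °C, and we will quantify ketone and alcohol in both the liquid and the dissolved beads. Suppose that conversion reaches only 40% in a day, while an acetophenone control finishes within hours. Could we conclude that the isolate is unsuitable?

Product hiding in the gel would be most people's first thought, but your assay of the dissolved beads covers it.

I would hesitate because you'd be judging a catalyst in just one packaging. Materials used to immobilize a catalyst can alter its performance, and a quick control may finish regardless. Your acetophenone therefore can't vouch for the calcium gel, and 40% might undersell a useful isolate.

In Candida parapsilosis, gelling with zinc instead can raise conversion of sluggish amino ketones markedly, at the price of poorer reuse. That may reflect its zinc-dependent reductase, though the cause is unproven, and your isolate may rely on different enzymes.

As you need only one run, try zinc before rejecting it. Cure halves of the same slurry for 12 hours in chilled 2% w/v zinc chloride or calcium chloride, and wash three times in Tris. Follow the amino ketone in both for 24 hours, and judge the isolate on conversion and enantiomeric excess in the better beads.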